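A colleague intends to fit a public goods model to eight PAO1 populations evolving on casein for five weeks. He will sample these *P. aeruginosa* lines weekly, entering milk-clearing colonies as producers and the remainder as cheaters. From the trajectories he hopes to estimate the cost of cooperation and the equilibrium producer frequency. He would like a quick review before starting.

Add an N-acetyl-L-glutamate (NAG) plate at every sampling, and correct the producer counts before fitting anything. Under these conditions, rpoS mutants can make up about a quarter of a population by the third week. Their halos are normal, but they lack the aminopeptidase PaAP and therefore grow badly alone. When rare they outgrow cooperators, presumably by drawing on shared PaAP without paying for the RpoS regulon. Entering them as producers would inflate that class and distort both estimates, even with an excellent fit.

He should patch all isolates onto ammonium-free M9 agar containing 0.5% NAG and 0.5% sodium pyruvate, with the ancestor and its rpoS null as references. Absent or marginal growth after 24 hours at 37°C points to RpoS loss.

Partial mutants can slip through, so apparent producers also need 18 hours in liquid NAG medium from an OD600 of 0.05. Wild type exceeds 1, whereas partial mutants can lag around 0.2. A few deficient isolates should be confirmed by sequencing and by growth alone and at 1:99 with a psdR-matched cooperator.

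I recommend proceeding, with NAG-deficient isolates modelled as a separate class from producers.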